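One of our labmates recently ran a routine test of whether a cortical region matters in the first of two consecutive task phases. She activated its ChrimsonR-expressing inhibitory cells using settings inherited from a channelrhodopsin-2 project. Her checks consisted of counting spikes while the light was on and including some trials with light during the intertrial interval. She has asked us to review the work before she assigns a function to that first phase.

Cortex silenced in this way can remain suppressed much longer than the opsin or the inhibitory synapse would lead anyone to expect. A fast inherited train may therefore cover part of the second phase, and any resulting errors would be assigned to the first. Neither check excludes this. Counts during illumination miss recovery, and intertrial inhibition may fade before the region is needed.

She should examine firing after the last pulse, then recalibrate in awake animals matched for expression time. For motor cortex, a reasonable first guess is 10 Hz with 2 ms, 2 mW pulses of 635 nm light. Its basis is narrow, so she should also test 5, 20 and 40 Hz. Each setting needs roughly 20 sweeps containing 4 s of baseline, a phase-length train and several seconds of darkness.

The right setting is the lowest rate at which 1 − (train firing / baseline firing) approaches one in suppressed units, with recovery taking only a small fraction of the second phase. If her original setting lingers, the behavioral sessions need repeating.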